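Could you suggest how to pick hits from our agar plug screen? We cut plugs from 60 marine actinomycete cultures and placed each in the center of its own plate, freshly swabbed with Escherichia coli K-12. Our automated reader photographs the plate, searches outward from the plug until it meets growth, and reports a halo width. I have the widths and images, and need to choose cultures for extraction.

Go back to the images before choosing, starting with the zeros. Your reader stops at the first growth, but bacteria sometimes grow beside a source and fail farther out. A clear ring beyond a collar of growth would be reported as nothing.

1. Compare each entire lawn with a control carrying a sterile plug of matching medium and age. If controls are missing or patchy, repeat with evenly swabbed 0.5 McFarland suspensions.
2. From plug edge to plate rim, mark where growth is normal, thinned or absent. Count thinning only beyond the variation among replicate controls.
3. Subtract each affected ring's inner distance from its outer distance. Total the clear and thinned widths separately.
4. Retain cultures with distant rings and retest them on fresh lawns, swabbed in another direction. Real inhibition should return at a similar radius.

Record a culture as inactive under these conditions only if its whole lawn matches the controls. Evidence for this paradoxical pattern comes from limited work with streaks, so your images and repeats must show whether it occurs with these plugs.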